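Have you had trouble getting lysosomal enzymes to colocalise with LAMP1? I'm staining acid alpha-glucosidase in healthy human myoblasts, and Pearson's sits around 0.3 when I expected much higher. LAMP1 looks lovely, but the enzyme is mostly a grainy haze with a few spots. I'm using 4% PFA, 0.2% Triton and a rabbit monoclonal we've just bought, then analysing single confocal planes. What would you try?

My best bet is that most of that haze is background, with the new antibody detecting little GAA under these conditions. GAA should be largely lysosomal in healthy myoblasts, and a noisy channel drags Pearson's down. First look at whether the few spots sit inside LAMP1 structures. If they do, you probably have real but weak staining.

I'd consider the causes in this order:

1. The antibody may not suit immunofluorescence. Check its validation and immunogen, because GAA is trimmed during maturation and an extreme N-terminal epitope is lost. On a blot, look for the mature 76 and 70 kDa forms as well as the 110 kDa precursor. If it only sees precursor, change antibody. Otherwise, titrate from 1:50 to 1:500 overnight at 4°C.
2. The preparation may mask the epitope or extract the enzyme. GAA is luminal, so good LAMP1 staining doesn't guarantee that it is preserved or accessible. Compare your protocol with 15 minutes of PFA followed by 0.1% saponin, kept in all antibody steps, and with methanol at minus 20°C for 5 to 10 minutes.
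3. The signal may simply be low. Use a bright, cross-adsorbed far-red secondary and line averaging, and check unstained cells, since lysosomal autofluorescence can pass for real spots.
4. Pearson's may understate the association. LAMP1 outlines the membrane while GAA fills the lumen, so larger lysosomes overlap imperfectly. Single planes are fine, but make filled LAMP1 masks and compare GAA intensity inside them with nearby cytoplasm.

For the next run, try the three preparations at two antibody dilutions, each with a no-primary control. Haze without primary points to the secondary, autofluorescence or detector noise. Then test the best condition after GAA siRNA, allowing four to five days because the enzyme is long-lived, and confirm depletion by blot.

If staining survives a good knockdown, ask the supplier for a replacement and choose an antibody with knockout-validated imaging data.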